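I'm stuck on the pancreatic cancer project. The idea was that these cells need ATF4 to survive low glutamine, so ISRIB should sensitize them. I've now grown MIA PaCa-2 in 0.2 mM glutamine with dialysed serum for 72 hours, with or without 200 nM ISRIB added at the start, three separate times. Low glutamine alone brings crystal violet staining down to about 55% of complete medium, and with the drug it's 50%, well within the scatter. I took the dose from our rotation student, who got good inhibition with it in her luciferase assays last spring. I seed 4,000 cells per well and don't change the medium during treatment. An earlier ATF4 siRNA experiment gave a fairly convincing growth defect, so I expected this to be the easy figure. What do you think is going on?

My best bet is that ISRIB isn't keeping ATF4 down in your conditions. The dose is normally ample, but ISRIB works best against modest eIF2α phosphorylation and loses its effect under strong stress. Your cells are also consuming that 0.2 mM glutamine, so the stress probably deepens over 72 hours. A luciferase result under other conditions doesn't establish that it works here. Under cysteine/methionine starvation, ISRIB can fully block induction of an ATF4 5′UTR reporter while only partly lowering ATF4 protein. That may or may not hold for low glutamine, so check the protein itself.

Before repeating the growth assay, blot ATF4, phospho-eIF2α and total eIF2α at 6, 24 and 72 hours in complete and low glutamine medium, with and without ISRIB. Measure ASNS or CHAC1 mRNA alongside. Include about four hours of 50 to 100 nM thapsigargin, with and without ISRIB, to check the drug. That separates three possibilities.

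1. If ISRIB blocks ATF4 induction by thapsigargin but ATF4 persists or returns in low glutamine, the drug is active and the cells are escaping inhibition. Try 0.2, 0.5 and 1 mM glutamine, replacing medium and drug daily. Include 1 µM ISRIB, although more drug usually cannot overcome strong stress.

2. If it fails against thapsigargin too, suspect the stock. ISRIB dissolves poorly, so make it fresh in DMSO, warm it, check for crystals and dilute into warm medium.

3. If ATF4 and its targets stay down, either the residual ATF4 is enough or the siRNA result meant something else. Knockdown also removes basal ATF4, including that supported by mTORC1, and can have off-target effects. Repeat it with two independent siRNAs in both media, ideally with a rescue. Your hypothesis predicts a proportionally larger defect in low glutamine.

If ISRIB can't hold the response down, I would use GCN2 knockout or about 1 µM GCN2iB, confirming suppression by blot because low doses can activate GCN2. ATF4 knockout with rescue is the most direct test of your idea.

Add a cell death readout and a day zero plate next time, too. Your claim concerns survival, and 55% crystal violet staining could simply reflect slower proliferation.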